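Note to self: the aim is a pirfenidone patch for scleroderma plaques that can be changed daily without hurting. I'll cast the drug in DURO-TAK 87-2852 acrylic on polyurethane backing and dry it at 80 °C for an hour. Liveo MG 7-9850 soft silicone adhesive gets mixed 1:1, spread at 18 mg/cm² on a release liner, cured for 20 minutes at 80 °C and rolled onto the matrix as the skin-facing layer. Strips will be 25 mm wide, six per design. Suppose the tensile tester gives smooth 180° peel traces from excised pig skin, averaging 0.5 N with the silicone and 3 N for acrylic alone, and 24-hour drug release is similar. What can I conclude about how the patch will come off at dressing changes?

The silicone design peels at one sixth of the force, and 0.5 N across 25 mm is plausible for a gentle skin adhesive. But the tester only reports the force needed to separate whichever boundary gives way. Before translating that into comfort, I need to know that both designs parted at the skin.

The acrylic control has a single adhesive layer on its backing. The silicone version has an additional internal joint, made by rolling an already cured gel onto dried acrylic. Cured silicone has low surface energy and little remaining opportunity to bond chemically, and I have included no primer or porous layer to anchor it. It could therefore hold the skin better than it holds the matrix. In that case, 0.5 N would be the force for pulling my patch apart, with the silicone left on the pig skin.

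The smooth traces don't settle this, since steady delamination can be as smooth as clean removal. Six strips could all separate in the same wrong place. Similar drug release is encouraging for delivery, but diffusion requires only contact between layers and says little about their bond.

Other worries seem smaller. Curing the silicone separately keeps the drug and acrylic from inhibiting its catalyst. The added layer, roughly 0.2 mm thick, changes peel mechanics, but that is a real feature of the design. Variation among skin pieces is unlikely to produce a consistent sixfold gap. Pig skin cannot report pain or reproduce a sclerotic plaque, though it should serve for ranking adhesives that detach properly.

For now, I conclude only that something separates at 0.5 N, and I won't yet claim that the patch comes off whole or painlessly. My one check is to examine both peeled faces under magnification, locating the tacky silicone layer, which is transparent and easy to overlook on skin. If it remains continuous on the patch, I expect gentler dressing changes; if it stays on the skin, it needs anchoring. I'm sure the traces alone cannot distinguish these outcomes, and I consider delamination a serious risk, though still unproven.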